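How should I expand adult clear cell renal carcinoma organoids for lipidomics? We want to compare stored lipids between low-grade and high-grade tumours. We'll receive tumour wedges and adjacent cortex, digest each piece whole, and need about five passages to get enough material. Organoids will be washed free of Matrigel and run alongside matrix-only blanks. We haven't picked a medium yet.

Most people would worry about lipids from the Matrigel, but your washes and blanks cover that.

The larger issue is that you will make a bulk measurement on the distant descendants of a mixture. Whatever you feed that mixture helps decide its final proportions, and an extract can't tell you whether the cells changed or different cells prevailed.

A tumour wedge can include normal kidney epithelium, which stores much less lipid than clear cell carcinoma. If it expands, your tumour lipid values will read low. If it expands more against one grade, you could report a grade effect that is really a difference in purity. Nor can you safely design the medium from the drivers. VHL loss suggests independence from added EGF, and the scarcity of Wnt and TGF-β mutations suggests a need for R-spondin1 and A83-01. For unknown reasons, both predictions generally fail.

So include EGF at 50 ng/mL, and leave out R-spondin1 and A83-01 from day one, since it is normal kidney that benefits from them. Start with Advanced DMEM/F12, B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide and 10 µM SB202190, adding 10 µM Y-27632 through dissociation and the first seven days. Use your cortex for a pilot, removing each factor in turn from rich medium in normal cultures and tumours of both grades. Adopt the omissions that spare the tumours and slow the cortex. How much protection this gives in a mixture is unmeasured, so check 3p loss and any VHL mutation in a portion of every harvest.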